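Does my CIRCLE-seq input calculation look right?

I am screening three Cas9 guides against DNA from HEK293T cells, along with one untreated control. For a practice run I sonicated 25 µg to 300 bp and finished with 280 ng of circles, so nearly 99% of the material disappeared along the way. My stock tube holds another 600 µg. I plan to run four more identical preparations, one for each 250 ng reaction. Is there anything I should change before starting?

Your plan is fine. Losses after sonication become a problem when a scarce sample, such as a biopsy, cannot supply enough circles. Then it is worth trying enzymatic fragmentation before collecting more, because it can raise recovery considerably.

You have 600 µg, however, and your four preparations will use only 100 µg. Your recovery of about 1.1% is what the standard protocol anticipates, and it covers the 250 ng each reaction takes. Switching would mean optimizing a digestion to save DNA you can easily spare. Go ahead and sonicate.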